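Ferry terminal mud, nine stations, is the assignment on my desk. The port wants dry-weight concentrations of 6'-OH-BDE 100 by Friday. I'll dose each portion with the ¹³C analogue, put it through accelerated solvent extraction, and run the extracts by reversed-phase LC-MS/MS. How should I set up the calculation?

I need to allow for two peaks. Here the analyte and its label each give a second one slightly before the parent, so integrating only the expected peak drops signal from both. The support is just one lab's bench experience, but summing is my default.

I'll locate the pair from each injection's labeled trace, add the areas within each channel, and divide the native total by the labeled total, standards included. The port gets those concentrations plus the measured relative recovery of spiked sediment, which I expect to be around half.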